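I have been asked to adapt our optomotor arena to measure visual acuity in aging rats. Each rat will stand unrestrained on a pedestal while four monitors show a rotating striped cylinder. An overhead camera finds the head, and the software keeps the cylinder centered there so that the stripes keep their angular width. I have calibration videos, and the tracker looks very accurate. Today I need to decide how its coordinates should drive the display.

Every shift of the cylinder enlarges the stripes on one side, much as an approaching object would. A rat might flinch, move the cylinder again and keep startling itself, however accurate my tracker is. I will therefore slow the following on purpose, centering on the mean head position over the last 0.7 seconds while leaving rotation and scored head angles unfiltered. The evidence is only qualitative and comes from mice, and my videos cannot react, so I need live rats. I will lengthen the window until any shift-and-flinch bouts stop, then fix it for all ages.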